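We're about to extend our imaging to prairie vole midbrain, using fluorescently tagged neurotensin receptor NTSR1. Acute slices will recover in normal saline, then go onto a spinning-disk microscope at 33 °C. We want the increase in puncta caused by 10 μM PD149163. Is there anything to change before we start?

Your preparation may arrive already supplied with what you mean to add, which would shrink the difference that adding it makes. A truncated DNA-unwinding enzyme can run without added ATP for a comparable reason: it probably keeps hold of nucleotide during purification.

Your stowaway would be neurotensin. Slicing probably releases it in mice, sending receptors inward ahead of the baseline. I'd suspect the same in voles, making them look falsely insensitive.

Try recovering and holding slices in the reversible antagonist SR48692 at 1 μM. Remove it only at the microscope, take a drug-free baseline, then add your agonist. In mice, 10 μM works clearly despite carryover. Pilot this against normal recovery, and adopt it if surface labelling and the rise in puncta improve.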